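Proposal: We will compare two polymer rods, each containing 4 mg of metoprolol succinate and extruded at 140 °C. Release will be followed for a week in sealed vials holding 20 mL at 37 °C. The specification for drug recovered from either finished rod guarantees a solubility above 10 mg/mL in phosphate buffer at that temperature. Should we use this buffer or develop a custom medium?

Review: Evaporation is the obvious worry over a week, but the vials are sealed. I paused longer over a drug salt being heated before a dissolution test. Should processing make a compound much less soluble, the liquid can cap the readings and conceal differences between formulations. Octenidine dihydrochloride can do this after about 220 °C, possibly through HCl loss. It stays active, but a print that releases nearly everything into 2 wt% Tween 20 gives almost nothing to water.

For that to matter here, the processed drug would have to approach saturation. Your solubility figure already describes material that has been through the extruder. Complete release gives 0.2 mg/mL, so a threefold margin requires 0.6 mg/mL, and you have more than 10. Sink conditions hold for the heated drug. Go ahead with 20 mL of plain buffer.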